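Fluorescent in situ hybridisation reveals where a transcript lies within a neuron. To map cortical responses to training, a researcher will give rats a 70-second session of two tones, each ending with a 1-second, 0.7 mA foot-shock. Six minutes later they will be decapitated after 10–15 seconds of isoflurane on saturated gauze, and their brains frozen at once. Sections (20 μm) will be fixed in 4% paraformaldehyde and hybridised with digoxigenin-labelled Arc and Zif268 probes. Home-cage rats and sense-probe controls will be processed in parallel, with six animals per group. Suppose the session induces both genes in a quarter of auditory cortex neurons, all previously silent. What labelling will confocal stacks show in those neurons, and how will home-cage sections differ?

The obvious expectation is that the responding neurons will show newly made RNA at its sites of transcription. Arc and Zif268 are short immediate early genes whose nascent transcripts become detectable within about two minutes of activation. The rats die roughly six to seven minutes after the stimuli, when nuclear signal is strong, whereas substantial cytoplasmic accumulation takes roughly 20 to 30 minutes. Because these neurons were previously silent, they should contain little older message.

Could the handling, isoflurane and decapitation alter this picture, either by inducing the genes or by shutting them off? Either effect would need minutes to build new foci or clear existing ones. The anaesthetic lasts only 10–15 seconds, and immediate freezing stops transcription and export. Home-cage rats also undergo the same procedure, so it would not explain a difference between groups.

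The expected pattern therefore holds. With each probe, about a quarter of auditory cortex neurons will show one or two bright intranuclear foci, corresponding to the transcribing alleles, with little or no cytoplasmic or dendritic labelling. Confocal stacks through whole nuclei will confirm that the spots lie inside them. Home-cage sections will have far fewer neurons with foci, although scattered cells will show nuclear or cytoplasmic signal from spontaneous activity, particularly for Zif268, which has higher basal expression. Sense probes should give only background.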